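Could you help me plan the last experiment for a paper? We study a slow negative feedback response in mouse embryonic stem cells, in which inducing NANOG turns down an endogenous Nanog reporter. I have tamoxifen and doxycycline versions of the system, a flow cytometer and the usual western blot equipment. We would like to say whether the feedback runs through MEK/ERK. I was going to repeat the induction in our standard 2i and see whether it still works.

Build the experiment around PD0325901 alone in serum/LIF. A positive result in 2i would leave your question open, because CHIR99021 restores some ERK phosphorylation from about eight hours after a medium change, even in uninduced cells on 1 µM PD0325901. Without CHIR99021, the block holds for a day, and you should expect to lose the autorepression that 2i leaves intact.

First, prepare four serum/LIF cultures containing 1 µM PD0325901, 3 µM CHIR99021, both, or neither. Add a fifth if your standard 2i is serum-free. Passage them all at least twice.

Second, find out when ERK is really off. Experience elsewhere is mixed, and your line may keep different time. Collect protein at about 1, 4, 8, 12, 16 and 24 hours after feeding, continuing to the endpoint for doxycycline. Blot phosphorylated and total ERK, keeping PD0325901-only and 2i samples on a shared membrane. Should phosphorylation return, adjust each drug in turn, with the other fixed, until suppression lasts.

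Third, split every culture into induced and uninduced wells. This matters because baseline NANOG can be about twice as high with PD0325901 alone as in 2i. Read tamoxifen wells at 18 hours and doxycycline wells at 48. Subtract background from the medians and report 1 − (induced/uninduced) for at least three biological replicates.

Fourth, show that induction is adequate in every medium. Weak clones and Nanog-low cells give little feedback anyway.

Fifth, block the pathway another way, leaving out CHIR99021. Either 2 µM SU5402 or deletion of Fgf4 or Fgfr2 should remove the feedback.

You can claim dependence if repression is absent under a lasting block and present where phosphorylation returns. Independence would require repression despite a block confirmed throughout. Finally, to move beyond inferring that leftover ERK explains the 2i response, add an ERK inhibitor to 2i and check that repression stops.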